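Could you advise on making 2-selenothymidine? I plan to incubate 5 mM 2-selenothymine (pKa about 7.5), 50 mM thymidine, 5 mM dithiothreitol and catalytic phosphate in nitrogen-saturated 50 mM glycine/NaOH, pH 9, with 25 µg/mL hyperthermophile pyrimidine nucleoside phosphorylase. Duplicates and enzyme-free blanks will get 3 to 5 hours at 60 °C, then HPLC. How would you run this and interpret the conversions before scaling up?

This should work as a standard transglycosylation: thymidine supplies deoxyribose 1-phosphate, and its tenfold excess drives attachment to the selenobase. Keep the vials sealed under nitrogen, sample at about 0.5, 1, 3 and 5 hours, and quench in cold methanol. Calculate conversion as selenonucleoside divided by selenonucleoside plus remaining selenobase, using calibrated responses, and check recovery against the blanks.

The possible snag is that about 97% of the base is anionic at pH 9, and the enzyme may prefer the neutral form. However, roughly 0.15 mM is neutral at the start, and proton exchange replenishes it instantly. Converting half the base in four hours needs only about 0.4 µmol per minute per milligram of enzyme, a modest demand on a thermostable phosphorylase at 60 °C.

Ionisation is therefore unlikely to prevent a useful conversion, and pH 9 is worth keeping for solubility. Read a plateau with good recovery as equilibrium, which may be well short of complete conversion, and scale up at the same concentrations, adding more thymidine if you need a higher yield.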